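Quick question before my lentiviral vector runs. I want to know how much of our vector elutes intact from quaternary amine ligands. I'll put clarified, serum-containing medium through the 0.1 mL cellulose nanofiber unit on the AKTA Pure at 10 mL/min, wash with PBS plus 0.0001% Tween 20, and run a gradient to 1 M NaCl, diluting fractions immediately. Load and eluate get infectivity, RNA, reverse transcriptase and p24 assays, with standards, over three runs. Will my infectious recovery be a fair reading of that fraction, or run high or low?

On the face of it, total infectious units eluted divided by total units loaded is just the fraction you want. What could undo that is salt, since vector might elute intact and then lose infectivity in the tube, making recovery read low. But that takes time at high concentration. At 100 bed volumes a minute, with immediate dilution, exposure is brief, and further dilution for titration protects the cells. Vector damaged or retained on the ligand is a real loss that should count, and RNA, reverse transcriptase and p24 will help distinguish those fates. So I'd take your infectious recovery as a fair reading, within the titration scatter across your three runs.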